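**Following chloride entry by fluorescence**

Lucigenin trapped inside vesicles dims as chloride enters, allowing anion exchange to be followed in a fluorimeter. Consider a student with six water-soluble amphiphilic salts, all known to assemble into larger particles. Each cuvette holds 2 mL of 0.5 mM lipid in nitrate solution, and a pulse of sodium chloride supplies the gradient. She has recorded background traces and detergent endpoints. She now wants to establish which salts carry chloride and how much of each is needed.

Water looks like the natural stock solvent, but dissolving a compound does not guarantee that it will act on a membrane. Self-associating salts that transport from DMSO can appear inactive from plain water in chloride-electrode measurements. A fluorescence assay also relies on delivery to vesicles, so it deserves the same precaution.

1. Prepare 5 mM stocks in neat DMSO, including any salt already scored negative from water. This is the most important step.

2. Calculate the aliquot as (mol%/100) × lipid concentration × suspension volume / stock concentration. A starting dose of 10 mol% requires 20 µL here.

3. Inject it directly into the stirred cuvette. Do not predilute it in water or buffer.

4. Raise the dose by adding more of the same stock, since altering its concentration may alter aggregation. Pair each volume with a DMSO blank, and let solvent-induced leakage set the ceiling.

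5. Convert fluorescence to percentage chloride exchange with a calibration, subtract the blank, and fit the values at a fixed time, such as 270 seconds, to the Hill equation. The dose giving 50% exchange may exceed 15 mol%, so explore high doses before rejecting anything.

6. Repeat representative salts from plain water and from 95:5 water/ethanol, holding the assay, dose and vesicle batch constant. A difference that survives blank subtraction shows that delivery matters.

7. Examine mixtures separately. Racemates can aggregate even in concentrated DMSO and underperform the better enantiomer. Large aggregates appear as missing signal in quantitative proton NMR, run at stock concentration against an internal standard.

8. State the stock solvent and concentration beside every potency.

Step 6 is needed because this advice rests on a single compound family, and laboratories do not all agree. Some members have comparable potency from 95:5 water/ethanol and DMSO in a pH-gradient assay. Both the assay and the solvent differ from the electrode case, and the cause of the contrast is unknown. If the eventual application calls for aqueous delivery, test that formulation as well.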